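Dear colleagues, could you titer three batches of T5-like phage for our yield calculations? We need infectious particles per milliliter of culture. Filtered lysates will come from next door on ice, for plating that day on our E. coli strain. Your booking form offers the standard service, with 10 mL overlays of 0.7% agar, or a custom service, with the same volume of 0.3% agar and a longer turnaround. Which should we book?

People usually ask about decay in transit, but a short cold journey and same-day plating leave little room for it. The important point is that you want an absolute number from an assay in which each particle must announce itself by spreading. When the medium resists that spread, some particles can go unrecorded. Replicates won't expose the loss, because every one of them suffers it.

Our standard top layer probably offers just such resistance to your phage. It could give neatly agreeing counts that are severalfold too low, along with very small plaques. You would understate all three yields, and might spend weeks improving cultures that were already productive enough.

Book the custom service. We'll pour 0.3% bacteriological agar over 1.5% bases and leave the plates level for 30 minutes at about 20 °C. We won't use agarose to make the dilute layer sturdier, because at 0.3% it can produce plaques half the diameter and roughly a third fewer. Please also send extra of one batch. We'll plate its dilution series in 0.2%, 0.3% and 0.5% agar, in duplicate, in three independent trials, with everything else held constant. If the titer is no higher at 0.2% than at 0.3%, we'll report all three batches in 0.3% and state that recipe with the results.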